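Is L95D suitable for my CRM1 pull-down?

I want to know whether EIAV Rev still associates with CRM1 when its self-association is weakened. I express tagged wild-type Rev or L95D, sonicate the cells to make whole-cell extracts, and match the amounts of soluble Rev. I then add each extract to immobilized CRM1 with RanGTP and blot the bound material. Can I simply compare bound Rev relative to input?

Your Rev meets CRM1 after sonication has destroyed the nuclear envelope, so L95D is suitable. The mutant causes trouble in export assays in intact cells, where its poor nuclear localization abolishes activity even on short RNAs that need little multimerization. There you would append a C-terminal SV40 nuclear localization signal or choose the milder E109K.

In your matched extracts, both proteins have equal access to the beads. Go ahead with the usual beads-only control, keep the blot within its linear range, and compare bound signal divided by input.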